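An analyst would naturally assume that clean plasma on a blood-separating strip is uniform. In fact, for no known reason, protein recovery is highest beside the red cells, so moving the cut changes the answer.

Likewise, water sampled by plankton survey ships can show no warming while the region warms, probably because routes creep towards colder places. Sampling that moves along a gradient turns a difference in place into an apparent change.

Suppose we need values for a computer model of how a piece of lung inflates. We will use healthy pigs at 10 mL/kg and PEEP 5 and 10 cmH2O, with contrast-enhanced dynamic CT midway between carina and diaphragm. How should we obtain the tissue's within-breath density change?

Our cut, or route, is the scan plane, and inspiration pushes lung caudally past it. Pig lung here can be about 3 HU denser for each millimetre towards the hila. The arriving tissue then offsets part of the inspiratory fall, so raw values are conservative and the model would inflate too little. Other labs report mixed results, so check our animals as follows.

1. Record three adjacent slices simultaneously during ventilation, excluding large vessels and bronchi.
2. Regress inspiratory density on position to get g, positive cranially.
3. At each PEEP, deformably register expiratory to inspiratory volumes to get caudal displacement d.
4. Subtract g × d from the inspiration-minus-expiration change.
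5. Before modelling, check this unvalidated correction against tracked-tissue and fixed-plane changes in the volumes.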